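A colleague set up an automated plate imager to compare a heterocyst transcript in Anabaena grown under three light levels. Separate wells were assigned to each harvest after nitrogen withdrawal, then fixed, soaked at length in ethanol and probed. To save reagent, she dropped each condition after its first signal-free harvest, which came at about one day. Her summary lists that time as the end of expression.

That summary may mistake a temporary loss of detection for the end of expression. Whatever the imager, heterocysts that are unlabeled at one day can be followed by labeled mature ones at two.

Remove the stopping rule and process wells through 48 hours. Recognize mature cells by thick envelopes and weak pigment, so that late positives are not automatically counted as proheterocysts, and report each class's labeled fraction. Verify blanks with ribosomal RNA probing and a separate transcript assay. Evidence on timing is narrow, so trace the gap under each light level.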